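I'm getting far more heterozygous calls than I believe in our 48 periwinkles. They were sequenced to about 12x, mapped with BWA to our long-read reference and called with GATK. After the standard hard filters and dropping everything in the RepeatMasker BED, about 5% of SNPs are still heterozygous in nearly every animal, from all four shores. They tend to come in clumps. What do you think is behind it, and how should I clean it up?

Collapsed paralogs are much the likeliest cause. When two copies in the snail map to one in the reference, their fixed differences look heterozygous in everyone, in clumps. RepeatMasker misses most gene duplications, and GATK's standard hard filters don't test for excess depth. Unmasked repeats do the same thing, especially if your library wasn't built from this species, and long tandem arrays can escape RepeatMasker even if it was. Periwinkle inversions can produce real heterozygous blocks, but you would expect plenty of homozygotes too.

The quickest test is to plot depth and pooled allele balance at the suspect sites against the rest. Collapses should show around 24x or more, often with ratios away from 50:50. I'd then clean up by region:

1. Check where the repeat library came from. If it was generic, run RepeatModeler2 on your assembly and remask. Either way, run Tandem Repeats Finder on a copy with interspersed repeats hard-masked, see whether your clumps overlap the merged hits, and add those intervals to your repeat BED.
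2. Run mosdepth in 500 bp to 1 kb windows, normalise each animal to its own median, and flag windows averaging above about 1.5. Adjust that cutoff to your histogram.
3. Add ExcHet with bcftools +fill-tags and flag sites with p below about 0.000001, or over 80% heterozygotes. Avoid a two-sided Hardy-Weinberg filter on the pooled shores, which would also discard real differentiation.
4. Merge flagged sites within about 1 kb, pad by a few hundred bases, add the high-depth windows, and exclude the lot. Neighbouring SNPs are unreliable even when they pass individually.
5. Replot heterozygosity against allele frequency. The cluster near frequency 0.5 and heterozygosity 1 should be gone. If it lingers, run ngsParalog on the BAMs or HDplot on the VCF.

If some clumps have normal depth and balanced alleles, inspect them in IGV with your long reads alongside. More than two haplotypes in one animal confirms extra copies. If there are only two and your animals are mostly one sex, consider sex linkage.

Apply the same mask to invariant sites when you calculate diversity or divergence, or the denominator will be wrong.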